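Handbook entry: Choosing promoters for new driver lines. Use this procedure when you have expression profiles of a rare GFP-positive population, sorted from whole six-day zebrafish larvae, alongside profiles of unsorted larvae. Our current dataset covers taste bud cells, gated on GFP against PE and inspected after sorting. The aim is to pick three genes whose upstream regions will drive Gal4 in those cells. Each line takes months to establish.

1. Annotate leading genes by organ before cloning. Co-sorted digestive cells can pass gating and inspection, and their abundant, exclusive transcripts can outrank real markers. Your top promoter could drive pancreatic expression.
2. Set aside blocks such as trypsin, elastase and chymotrypsinogen, plus genes tracking them across replicates, because these probably share a source.
3. Locate known taste bud markers and search to that depth, because useful genes may rank below the first hundred.
4. Clone only after in situ hybridization confirms expression in intact larvae, because qPCR on sorted RNA repeats any contamination.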